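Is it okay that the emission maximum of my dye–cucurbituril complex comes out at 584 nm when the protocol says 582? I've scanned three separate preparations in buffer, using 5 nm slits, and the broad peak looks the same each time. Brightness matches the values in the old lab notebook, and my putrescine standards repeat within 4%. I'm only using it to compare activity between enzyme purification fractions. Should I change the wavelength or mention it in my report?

Yes, that's fine. A 2 nm difference on a broad peak measured with 5 nm slits is ordinary variation between instruments, arising from wavelength calibration and detector response. Your three matching preparations, expected brightness and standards repeating within 4% all show that the reporter is working properly.

I'd keep reading at 582 nm. The intensity is practically identical that close to the top of a broad peak, and any tiny difference applies equally to standards and fractions. If you've already collected data at 584 nm, just stay with that.

In the report, one line in the methods is enough, such as "Emission was monitored at 582 nm with 5 nm slits (observed maximum 584 nm)." It needs no further discussion.

Go ahead with the fractions, comparing initial rates at the same settings. If they come off a salt gradient, dilute or desalt them into the same buffer first, since cations compete for cucurbiturils and can change the response.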